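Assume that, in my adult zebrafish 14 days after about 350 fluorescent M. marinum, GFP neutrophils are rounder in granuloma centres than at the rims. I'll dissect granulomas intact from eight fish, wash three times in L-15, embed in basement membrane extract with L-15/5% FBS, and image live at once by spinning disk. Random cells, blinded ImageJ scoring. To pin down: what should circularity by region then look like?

A mature granuloma is held together by tightly joined epithelioid macrophages, usually around a necrotic core. It comes out as a unit, carrying its neutrophils, bacteria and local surroundings with it. Neutrophil shape follows those surroundings: crawling cells are elongated and protrusive, while arrested or dying cells are rounder. Washing removes loose surface material, and the gel supports the structure without rearranging its interior.

Could dissection and embedding erase the regional difference? They would have to round up most rim cells or set the central cells moving. Handling and cool gel may briefly affect exposed cells, but neutrophils repolarise within minutes at imaging temperature, and those within the tissue keep their neighbours. Imaging at once also leaves little time for culture to remodel the granuloma. Some extra scatter at the edge is plausible, but loss of the pattern is unlikely.

Circularity (4π × area/perimeter²) should therefore be higher in the centre, closer to 1, and lower and probably more variable at the rim, with overlap between individual cells. Use one rule to define regions and segment cells, average by region within each fish, and compare the eight paired values. Expect centre minus rim to be positive in most or all fish, matching the pattern in the animal.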